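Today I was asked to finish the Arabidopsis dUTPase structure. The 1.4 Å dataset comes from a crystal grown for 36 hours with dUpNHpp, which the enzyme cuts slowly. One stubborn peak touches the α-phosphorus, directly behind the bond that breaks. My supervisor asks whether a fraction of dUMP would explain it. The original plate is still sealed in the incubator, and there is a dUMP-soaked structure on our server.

Above all, I must let that plate finish reacting, without extra analogue, and take my dUMP model from it. Product born in the site can hold its inverted pose even after metal and leaving group disappear from the map. Our soaked structure may show a relaxed phosphate, which would leave the peak unexplained and tempt me toward a pentacovalent model.

I'll assay a drop for the rate constant k and collect crystals before, at and after 3/k. I want several with solid monophosphate omit density and no β- or γ-phosphate, each built from a ligand-free start. Overlaying these and the soak on the 36-hour structure will show which supplies the missing oxygen. The precedent is a single enzyme, so ours may give identical poses or lose its product.

Next comes refinement with two tetrahedral phosphates, substrate at q and aged product at 1 − q. The leaving group sets q, assuming it diffuses away. I'll trust the mixture if that group is weak, its B-factors climb at full occupancy, and the attacking water fades.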